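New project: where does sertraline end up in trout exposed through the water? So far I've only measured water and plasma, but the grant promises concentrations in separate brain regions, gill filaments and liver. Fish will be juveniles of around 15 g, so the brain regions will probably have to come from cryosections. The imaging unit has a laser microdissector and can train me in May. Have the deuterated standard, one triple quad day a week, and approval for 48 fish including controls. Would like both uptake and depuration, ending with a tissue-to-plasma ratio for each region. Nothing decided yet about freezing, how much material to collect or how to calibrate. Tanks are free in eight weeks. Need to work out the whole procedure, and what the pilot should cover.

I'll pilot with eight fish, leaving 40 for four uptake and three depuration times (five each), plus five controls. Provisionally, I'll expose at a measured 10 µg/L with steady pH, sampling days 1, 3, 7 and 14, then depuration days 2, 7 and 14.

I'll collect plasma, freeze tissues unfixed over dry ice, embed gills in carboxymethylcellulose, and cut 20 µm sections onto membrane slides, staining only neighbors. Starting with 1 mm² per region (about 20 µg), I'll extract in acidified acetonitrile containing deuterated standard, calibrate in matching blank homogenate, and include norsertraline.

Laser capture may under-measure tissues unequally, which standards added at extraction won't reveal. I'll therefore homogenize half of each brain, gill and liver and, where methods disagree, divide captured values by that tissue's captured-to-homogenate ratio, noting that brain regions are assumed to share one factor.

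The pilot (two controls, four uptake, two depuration) must establish sensitivity, adsorption losses, room-temperature stability, clearance and each tissue's agreement between whole captured sections and weighed homogenate. Frozen punches are my fallback. Without a plateau, I'll report tissue-to-plasma AUC ratios.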